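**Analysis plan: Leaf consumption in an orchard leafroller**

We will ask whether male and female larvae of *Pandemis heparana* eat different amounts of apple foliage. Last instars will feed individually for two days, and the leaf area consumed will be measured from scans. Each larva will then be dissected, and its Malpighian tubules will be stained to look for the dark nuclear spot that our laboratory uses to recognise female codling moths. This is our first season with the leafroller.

Sex will be assigned from testes or ovaries during the dissection. The spot, a body of W chromosome copies, will be secondary evidence because its visibility can change with stage. It persists in late codling moth larvae but becomes tiny or absent in fifth-instar *Lobesia botrana*, a member of the same family. We do not know how our leafroller behaves, or whether it has a W. Calling all negatives male could mix females into the male group and blur a feeding difference.

1. We will fix tubules briefly in Carnoy fixative, stain with 1.5% lactic acetic orcein and inspect many nuclei per larva.
2. A reader blind to the gonad findings will score the slides, establishing how often known last-instar females and males show a body.
3. Where gonads are unclear, a consistent body, however small, will indicate a female, provided known males lack it. Absence will indicate a male only if known females reliably show it.
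4. Remaining larvae will be reported as undetermined. We will repeat the consumption comparison with them assigned first to one sex and then to the other.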